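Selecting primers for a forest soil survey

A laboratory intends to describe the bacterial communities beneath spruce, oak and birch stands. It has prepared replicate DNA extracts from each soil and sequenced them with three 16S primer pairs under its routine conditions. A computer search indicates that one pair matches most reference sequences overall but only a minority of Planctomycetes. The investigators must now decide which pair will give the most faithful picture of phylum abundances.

Measure the major groups independently, by taxon-specific qPCR on the extracts that were sequenced. Include Planctomycetes and total bacteria, calibrate with plasmid standards, and express each group as a fraction of total copies. For every pair, compute R = sequencing fraction / qPCR fraction. Examine departures from one on both sides, taking replicate variation as the yardstick.

The computer search cannot replace this measurement, because it does not reliably predict even the direction of error. Representation depends on whether a group amplifies faster or slower than the mixture around it. Planctomycetes may therefore be overrepresented despite their poor listing, for example if the resident lineages match well. Their surplus would then lower every other share.

Next, compare the observations with two predictions, one from weighted scores and one from unweighted mismatch totals. Sparse evidence favors the totals, although mismatches close to the 3′ end can still suppress amplification.

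Prefer the pair that combines ratios near one with high richness at equal depth, consistent replicates and few organelle reads. Confirm decisive discrepancies with a mock community, since qPCR primers are selective as well.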